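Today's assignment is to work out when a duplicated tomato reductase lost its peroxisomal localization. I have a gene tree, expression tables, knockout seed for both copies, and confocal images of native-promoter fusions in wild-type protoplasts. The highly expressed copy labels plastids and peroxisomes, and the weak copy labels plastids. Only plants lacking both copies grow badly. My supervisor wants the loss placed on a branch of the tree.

These images arise when enough fusion accumulates somewhere to exceed background, in cells still making the untagged, abundant paralog. Its presence can leave a weak copy's second location invisible despite more sensitive imaging, so I may have no loss to date. I will first image the weak copy's native-promoter fusion in the abundant copy's knockout and wild type, with equal settings and a peroxisomal marker, then try a strong promoter in wild type. Labeled peroxisomes in both tests would argue that targeting was retained. Precedent is slim, so the tree waits for this check.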